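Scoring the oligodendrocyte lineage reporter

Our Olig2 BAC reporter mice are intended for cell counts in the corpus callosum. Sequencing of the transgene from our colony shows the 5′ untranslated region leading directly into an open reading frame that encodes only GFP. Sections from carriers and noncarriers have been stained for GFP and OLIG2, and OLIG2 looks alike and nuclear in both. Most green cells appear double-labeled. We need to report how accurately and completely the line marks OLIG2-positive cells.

Double labeling arises when a cell makes both the reporter and the native protein, or when the reporter carries a native fragment that the antibody recognizes. The second route makes overlap meaningless as validation. Our sequenced transgene encodes GFP alone, and carriers stain like noncarriers, so standard counting applies.

1. Select fields by anatomy and the nuclear counterstain, so that GFP brightness does not influence sampling.

2. Work in single confocal planes, because projections can merge neighboring cells into false double positives.

3. Mark OLIG2-positive nuclei with the green channel hidden, then mark green cells separately. This prevents one call from biasing the other. Include faint cells above background, since omitting them can inflate coverage.

4. Divide double positives by all green cells. This shows how often GFP identifies a cell containing OLIG2.

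5. Divide double positives by all OLIG2-positive cells. This shows how much of the population the line captures.

6. Report both fractions for each mouse as the validation result, because the animal is the unit of replication.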